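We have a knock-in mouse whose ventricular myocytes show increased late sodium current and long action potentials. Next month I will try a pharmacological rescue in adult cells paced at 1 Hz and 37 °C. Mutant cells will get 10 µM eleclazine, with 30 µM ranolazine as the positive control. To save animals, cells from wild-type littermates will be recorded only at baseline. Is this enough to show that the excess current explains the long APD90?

I would make two changes. First, drop ranolazine as your positive control. At 30 µM it does reduce late current, but you should expect it to prolong mouse APD90, making a working assay look broken. The near absence of IKr offers no protection, because other targets are presumably involved.

Second, give eleclazine to the littermate cells as well. It shortens wild-type action potentials too, possibly by a similar percentage, so shortening in mutants alone cannot establish a disease-specific rescue.

Assign cells of both genotypes to eleclazine or time-matched vehicle. Express each response as 100 × (treated APD90 − baseline APD90)/baseline APD90, and compare the vehicle-corrected responses between genotypes. Add triangulation, APD90 − APD25, to capture changes in the tail. In separate voltage-clamp recordings, verify that 10 µM reduces late current in your preparation.

If both genotypes shorten alike, conclude that late current probably contributes to repolarization in both. These expectations rest on few cells and one concentration of each drug, so run a pilot before fixing animal numbers.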